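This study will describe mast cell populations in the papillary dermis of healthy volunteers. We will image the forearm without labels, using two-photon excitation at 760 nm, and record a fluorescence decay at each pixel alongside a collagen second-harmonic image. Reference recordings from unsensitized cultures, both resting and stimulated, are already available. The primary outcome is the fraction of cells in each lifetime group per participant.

Exposure and detection thresholds will be set for long-lifetime cells. Although these are the brighter cells in unsensitized culture, short-lifetime cells outshine them about 2.5 to 2.7 times in living dermis. Settings based on the culture order would tend to lose long-lifetime cells and bias the primary outcome.

1. We will search near capillary loops, 80–120 µm deep, for granular cells about 10 µm across. Operators will also inspect faint, round cells in collagen gaps, since choosing conspicuous spots favors short lifetimes.

2. We will fit two exponentials and calculate τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Provisional groups will lie above 1,000 ps and below 800 ps, subject to our own distribution. Allergic skin can bring the long group's average just under 1,000 ps.

3. We will check size, shape and granularity for every candidate. Elastin lies near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells in lifetime. Some misclassification will remain.

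4. A pilot will measure both groups at matched depths and one safe power. Final exposure will equal pilot time × required photons / pilot photons, using the long group's binned counts. We expect that group to need nearly three times the bright group's exposure or binned area. Power will stay fixed, because signal scales with its square and photons/mW does not transfer between powers.

5. We will rescan some fields with longer exposure and a lower threshold. If the long-lifetime fraction rises, cells were being missed, and we will revise the settings before continuing.

The expected ratio rests on one instrument, so our pilot values will take precedence. We will remeasure it for darker skin and any change of site or wavelength. Results will be reported as lifetime groups, since their activation states are unproven in tissue.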